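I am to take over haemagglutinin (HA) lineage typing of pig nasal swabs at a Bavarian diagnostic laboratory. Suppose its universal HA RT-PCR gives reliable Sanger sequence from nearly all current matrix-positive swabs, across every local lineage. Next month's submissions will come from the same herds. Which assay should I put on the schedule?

Universal RT-PCR followed by sequencing is the standard route, and its weakness is that one such primer set, possibly others too, leaves most positive European pig swabs unreadable, even strong ones. That would normally send me to the lineage-specific pan-HA-SIV pool and its own cycling.

Here, however, nearly every current swab sequences, whatever its lineage. That is exactly what I would ask of a universal set before keeping it, so the pool has little to recover. I'll schedule our existing assay with its usual controls.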